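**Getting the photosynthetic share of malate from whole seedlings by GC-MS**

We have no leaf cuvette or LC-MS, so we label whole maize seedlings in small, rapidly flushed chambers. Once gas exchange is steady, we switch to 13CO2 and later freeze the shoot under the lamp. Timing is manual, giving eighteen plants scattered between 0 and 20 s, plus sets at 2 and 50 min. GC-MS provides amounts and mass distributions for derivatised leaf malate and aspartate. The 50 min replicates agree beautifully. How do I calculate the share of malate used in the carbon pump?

**Best answer**

Regress the unlabelled percentage (m0) of malate on that of aspartate across your eighteen early plants, and subtract the intercept from 100.

The 50 min plants give only a maximum. Whatever the instrument, long exposure can label malate that has no role in the pump, and good replication will not reveal this. Aspartate is made from the same oxaloacetate and is almost wholly photosynthetic, so it records how far fast labelling has progressed in each plant, even with irregular timing.

Start with fragments that retain all four carbons of each acid, and correct for natural isotopes, including those in the derivatising groups. Make sure aspartate m0 drops in one phase, usually to under 10–20% within two minutes.

Next, fit malate m0 = a + b × aspartate m0, with one point per seedling and nothing beyond 20 s. As your chambers differ from a leaf cuvette, use the residuals to confirm the initial straight stretch. Quote 100 − a with its confidence interval. An intercept of 86, for instance, would mean that 14% is active.

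For total malate T, the active amount is T × (100 − a)/100. Remove T × a/100 from the m0 amount alone, then recompute the percentages of m0–m4.

Finally, look for corrected m0 close to zero at two minutes and, if your sampling catches it, an m1 peak of roughly 75–90%. Do not read late negative m0 as pump kinetics, or early agreement with aspartate as validation. To test label delivery, add the 0–5 s slopes of both acids' absolute m1 amounts, which should reach or exceed net CO2 uptake.

Sluggish turnover of active malate would make your answer too small, while substantial inactive aspartate would inflate it. Experience elsewhere is mixed and independent confirmation is lacking, so see how far it actually differs from your 50 min figure.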